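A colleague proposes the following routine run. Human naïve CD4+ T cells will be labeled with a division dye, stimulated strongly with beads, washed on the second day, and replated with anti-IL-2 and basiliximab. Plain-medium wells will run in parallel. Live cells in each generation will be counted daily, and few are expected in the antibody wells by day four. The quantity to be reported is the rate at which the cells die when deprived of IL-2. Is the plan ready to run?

Run it as written, with only the two antibodies in the blocked wells.

Sparse late samples are a problem when the aim is to estimate how far cells divide after stimulus withdrawal. For that purpose, strongly activated human naïve cells can be given 31.6 U/mL IL-2 together with the blockers, which improves their survival without detectably extending division.

This plan, however, reports death under IL-2 deprivation. The disappearance of cells is the measurement, and supplying IL-2 would reduce the very loss being measured. Blockade alone is the correct condition.

Use counting beads so that the daily live counts are absolute. Divide the count in generation i by 2^i and add the results across generations. This cohort total removes the increase due to division, which could otherwise conceal deaths. Plot it against time since replating and estimate the death rate from its decline. The plain-medium curve will show survival when the cells can use their own IL-2.

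The plan is approved with its culture conditions unchanged.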